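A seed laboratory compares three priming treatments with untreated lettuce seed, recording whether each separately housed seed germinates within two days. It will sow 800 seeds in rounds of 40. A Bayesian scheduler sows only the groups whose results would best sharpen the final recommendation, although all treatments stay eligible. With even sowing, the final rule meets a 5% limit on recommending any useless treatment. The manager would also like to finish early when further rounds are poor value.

**1. Does sowing all 800 seeds preserve the limit?**

It may not. Dropping groups by expected loss can inflate false recommendations, probably by leaving a fluke germination rate uncorrected. Simulation can check the inflation, though its cause is unconfirmed.

**2. What should change first?**

The opening stage should grow. Simulate identical germination rates with dropping and 800 seeds, adding 40 to that stage until familywise error is at most 5%.

**3. When is the stopping threshold chosen?**

Choose it afterwards, once power is checked, and then validate everything on fresh runs.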